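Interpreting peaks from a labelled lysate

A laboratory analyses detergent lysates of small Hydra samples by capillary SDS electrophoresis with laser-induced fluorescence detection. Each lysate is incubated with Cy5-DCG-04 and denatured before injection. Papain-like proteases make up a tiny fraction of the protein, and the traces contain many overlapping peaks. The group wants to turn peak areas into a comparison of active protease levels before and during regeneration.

Hydrolyse the probe from its ethyl ester to the free acid before labelling. The reason follows from what a peak contains.

The detector sees dye on any protein, so a peak's area is A = S + B, where S comes from active proteases and B from nonspecific labelling. S is limited by the amount of enzyme, whereas B draws on the whole lysate. With scarce enzyme and the ester probe, B can dominate. Once the targets are saturated, extra probe or time adds only to B. An E-64-pretreated sample estimates B, but subtraction leaves a small, noisy difference between large numbers.

We must therefore lower B chemically. The acid can do this, probably because its carboxylate helps position it in the active site.

Combine 1 µl of 1 mM DMSO stock with 8 µl water and 1 µl of 100 mM NaOH. After one dark hour, add 0.5 µl per 50 µl reaction at pH 5.5 with 2 mM DTT, and label for another hour. The evidence is qualitative and comes from gels, so measure S/B for both forms yourself.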